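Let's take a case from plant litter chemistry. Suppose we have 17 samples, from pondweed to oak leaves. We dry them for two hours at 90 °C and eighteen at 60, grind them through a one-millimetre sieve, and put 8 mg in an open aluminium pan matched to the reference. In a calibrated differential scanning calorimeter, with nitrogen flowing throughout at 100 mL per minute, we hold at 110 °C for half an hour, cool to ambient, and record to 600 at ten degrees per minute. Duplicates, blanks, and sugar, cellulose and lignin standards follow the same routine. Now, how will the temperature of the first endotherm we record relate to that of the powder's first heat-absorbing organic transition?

My first thought is water, because ground litter regains moisture after oven drying. At roughly 5–10%, 8 mg would hold 0.4–0.8 mg, taking 1–2 J to evaporate. That would swamp a small organic transition if it were still present during the scan.

But the hold at 110 °C passes three litres of nitrogen over an open pan, enough to carry away far more water than that. Even with a slowish diffusion coefficient of 10⁻¹⁰ m²/s, the largest grains have a drying time constant of roughly four minutes, against thirty available. Cooling happens under the same purge. A couple of litres of nitrogen at a few parts per million of water bring only micrograms, and little of that will adsorb at such low humidity. Any tightly bound remainder should leave gradually, so I don't expect a moisture peak near 100 °C.

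Could the hold instead erase the first organic transition? The likeliest early candidate is the melting of cuticular waxes and other lipids, at roughly 50–90 °C. These will melt during the hold, but they are barely volatile, are protected from oxidation and recrystallize on cooling, perhaps shifting by a few degrees. Irreversible changes such as protein denaturation should largely have happened during the initial drying at 90 °C, before the powder existed. Wax at around 1% would absorb roughly 15 mJ over a minute or two, giving 0.1–0.2 mW, which is small but measurable against the blank. Wax-poor samples such as pondweed may show nothing distinct until higher temperatures.

I therefore expect the first recorded endotherm to correspond closely to the powder's first detectable heat-absorbing organic transition, within a few degrees for thermal lag and recrystallization. Its temperature will vary among the litters, but drying inside the instrument means that water should not put a spurious earlier peak in front of it.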